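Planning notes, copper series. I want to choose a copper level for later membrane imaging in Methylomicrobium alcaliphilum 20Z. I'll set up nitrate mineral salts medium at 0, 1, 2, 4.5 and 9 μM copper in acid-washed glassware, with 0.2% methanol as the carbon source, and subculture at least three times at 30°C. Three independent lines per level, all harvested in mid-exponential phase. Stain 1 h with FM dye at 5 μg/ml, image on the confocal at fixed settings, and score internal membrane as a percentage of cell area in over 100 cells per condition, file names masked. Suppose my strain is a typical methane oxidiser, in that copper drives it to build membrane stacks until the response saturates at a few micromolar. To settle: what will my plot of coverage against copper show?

Let's start with what connects the two axes. Copper supports particulate methane monooxygenase and the membrane stacks that house it, and we are taking that response to saturate at a few micromolar. Three subcultures should dilute away most stored copper and inherited membrane, so each line should reflect its own medium.

We might wonder whether methanol removes the response, since the cells no longer need to oxidise methane. It could change how much membrane they make, but to flatten our plot it would have to override copper regulation almost completely. Methanotrophs can retain both the enzyme and the stacks on methanol, so we have little reason to expect that in a copper-responsive strain.

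Next we should ask whether the cells see the copper we add. The alkaline, salty version of the medium that 20Z needs will complex some of it, and reagents will contribute traces even in acid-washed glass. That can shift the bend and lift the zero point, but contamination would have to approach micromolar levels to hide the rise, which is unlikely with copper omitted from the trace elements.

Finally, can the dye report the stacks? They are infoldings of the cytoplasmic membrane, so an hour's staining should give reasonable access. We won't resolve individual layers, and tighter packing may add little area, but a substantial expansion of the stacked region will register.

So we should see a rising curve that levels off. Coverage will be lowest, though probably not zero, without added copper, will climb through 1 and 2 μM, and will be similar at 4.5 and 9 μM. The cells without added copper may also grow more slowly. We would choose the lowest level securely on the plateau, which will most likely be 4.5 μM.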